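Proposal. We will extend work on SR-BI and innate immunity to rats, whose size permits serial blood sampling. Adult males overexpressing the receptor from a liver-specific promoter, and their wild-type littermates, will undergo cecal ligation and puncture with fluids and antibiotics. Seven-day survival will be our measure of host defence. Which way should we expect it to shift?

Review. The design makes one organ a stronger competitor for a circulating resource. A specific promoter does nothing to protect the losing tissues, whose weakness may emerge only under stress.

I suspect that survival will fall, partly for reasons outside immunity. In mice, this manipulation can all but eliminate resting adrenal lipid and dampen septic corticosterone, probably by redirecting HDL cholesterol. Rat adrenals also use HDL, although the same outcome is not assured.

Do not presume that the glands are normal because they lack the transgene's product. Stain them with Oil Red O before and during sepsis, and compare septic corticosterone across genotypes. Give both genotypes a vehicle arm and a glucocorticoid-plus-mineralocorticoid arm, with doses established for rats. Because treatment may abolish a survival difference at the controls' expense, claim rescue only where steroid-treated rats outlive vehicle-treated rats of their own genotype.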